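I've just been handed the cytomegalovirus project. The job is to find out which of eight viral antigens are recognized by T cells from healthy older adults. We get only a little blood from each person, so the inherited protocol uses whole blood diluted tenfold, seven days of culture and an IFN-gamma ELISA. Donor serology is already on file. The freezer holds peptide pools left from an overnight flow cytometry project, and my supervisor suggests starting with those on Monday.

Those pools only had to last one night before. Now I need them to keep stimulating dividing cells in blood, where proteases will probably destroy them early. I could get eight blanks from perfectly good antigens, and my mitogen control would still pass.

So I need recombinant proteins, at 5 µg/mL in blood diluted 1:10 with RPMI and glutamine. I'll harvest after seven days at 37°C in 5% CO₂ and subtract each person's medium value. The pools can stay with overnight work or isolated mononuclear cells.

Proteins bring a risk of false positives. I'll multiply each lot's EU/mg by 5, divide by 1,000 and aim below about 0.1 EU/mL of endotoxin. I also want an irrelevant protein from the same production system, plus thresholds based on seronegative donors.

How sure am I? Degradation is unproven, and other groups' experience is mixed. Monday is best spent planning a check with pp65 as both protein and pool, overnight and for a week, in seropositive and seronegative donors. If the pool works only overnight, I'll suspect the format. Whichever works as protein can then serve as my known antigen control.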